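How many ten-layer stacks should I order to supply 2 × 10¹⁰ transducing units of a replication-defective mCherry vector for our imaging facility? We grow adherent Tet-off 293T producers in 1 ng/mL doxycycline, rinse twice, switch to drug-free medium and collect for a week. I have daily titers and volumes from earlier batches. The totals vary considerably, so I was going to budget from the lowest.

Drop the rinses before sizing the order. They tend to lower and scatter weekly totals, probably by loosening cells, and medium changes alone dilute this much doxycycline sufficiently. Drain gently, refill slowly with warm drug-free medium, discard and refeed at 24 hours, then harvest daily from 48 hours.

The size of the benefit is uncertain, so run a few full-size stacks this way and sum titer × volume for each. Divide your target by a conservative per-stack total, reduced for purification losses, and round up.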